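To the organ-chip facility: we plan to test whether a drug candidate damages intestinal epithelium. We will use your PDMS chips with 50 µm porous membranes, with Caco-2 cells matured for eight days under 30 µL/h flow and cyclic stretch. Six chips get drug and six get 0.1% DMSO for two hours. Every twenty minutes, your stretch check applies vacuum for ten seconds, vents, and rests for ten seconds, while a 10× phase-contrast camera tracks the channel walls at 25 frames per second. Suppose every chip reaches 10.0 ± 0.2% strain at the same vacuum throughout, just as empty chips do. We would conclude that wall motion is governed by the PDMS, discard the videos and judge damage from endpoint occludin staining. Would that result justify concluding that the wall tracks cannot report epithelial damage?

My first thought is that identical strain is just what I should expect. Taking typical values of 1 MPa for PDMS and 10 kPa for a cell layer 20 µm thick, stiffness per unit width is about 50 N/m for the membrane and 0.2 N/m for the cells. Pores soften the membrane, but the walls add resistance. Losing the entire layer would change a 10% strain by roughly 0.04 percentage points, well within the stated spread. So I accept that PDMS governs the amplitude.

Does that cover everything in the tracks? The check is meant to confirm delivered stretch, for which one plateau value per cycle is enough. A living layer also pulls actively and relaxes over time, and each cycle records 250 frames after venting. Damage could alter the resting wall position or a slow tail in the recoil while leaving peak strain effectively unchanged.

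Can my stiffness estimate tell me how large a change in recoil would be? It cannot, because recovery time depends on damping divided by stiffness, and I have estimated only stiffness. Carrying the same tiny fraction over would assume that the cells contribute as little to damping as they do to static load, which nothing here has tested. So equal strain leaves the timing open.

The size of the effect is something only measurement on such chips has shown, and I could not have calculated it. Mature epithelium can lengthen a recovery time of around a second by a few tenths of a second, and damage shortens it toward the cell-free value. Results differ between laboratories, so the cause, size and generality are uncertain, and it needs checking on these chips. At 25 frames per second, a change of that size should be resolvable.

I'm confident the result would not justify the conclusion. I would keep the videos, fit an exponential to each recovery after venting, and follow the time constant in drug and vehicle chips. I would measure cell-free chips with the same tubing as a baseline, since venting adds its own lag, and trust a fall toward that baseline as damage only if it agrees with the occludin staining.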